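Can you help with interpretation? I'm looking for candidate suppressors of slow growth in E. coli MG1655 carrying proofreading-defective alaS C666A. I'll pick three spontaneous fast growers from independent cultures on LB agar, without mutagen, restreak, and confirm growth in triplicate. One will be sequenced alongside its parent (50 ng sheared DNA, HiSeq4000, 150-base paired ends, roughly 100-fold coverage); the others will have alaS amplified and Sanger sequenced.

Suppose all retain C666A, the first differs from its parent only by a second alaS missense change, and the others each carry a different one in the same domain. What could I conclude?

Only one isolate gets a whole-genome sequence, and short reads can miss changes in repeats or some rearrangements, so it is fair to ask whether the real suppressors lie elsewhere and the alaS changes are passengers. At roughly 100-fold coverage with the parent for comparison, however, point mutations and small indels will be detected across nearly all of MG1655. The first isolate would need a suppressor in one of the few blind spots, while its only visible mutation happened to land in alaS.

The other two make that explanation untenable. The gene is about 2.6 kb in a 4.6 Mb genome, or roughly 0.06%, and one domain is smaller still. Without mutagen, you expect only zero to a few passenger mutations per isolate, consistent with the single difference in your sequenced clone. The chance of three independent isolates each acquiring an irrelevant missense change in that domain is negligible. Because the substitutions differ and came from separate cultures, they also cannot be one pre-existing variant picked three times.

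You could conclude that you have three strong candidate intragenic, second-site suppressors of the C666A growth defect. Retention of C666A excludes simple reversion, and the clustering points to that domain as a place where changes can compensate for defective proofreading.

The location will suggest a mechanism. Changes in the aminoacylation domain would suggest less mischarging with serine or glycine, reducing the need for editing, whereas changes in the editing domain would suggest some recovery of proofreading. Growth and sequence alone do not establish either.

The natural next step is to rebuild each substitution in the C666A parent and compare growth with the parent and wild type. I would expect each to improve growth, which would establish it as sufficient for suppression.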